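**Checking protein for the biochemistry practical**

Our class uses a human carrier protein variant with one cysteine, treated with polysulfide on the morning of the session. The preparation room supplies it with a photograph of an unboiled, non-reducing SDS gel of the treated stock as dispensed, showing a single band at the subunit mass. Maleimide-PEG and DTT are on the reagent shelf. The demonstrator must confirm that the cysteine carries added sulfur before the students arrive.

1. Look at the supplied photograph. Labeling can disguise sulfur-bridged dimers as PEGylated monomers, but this stock is monomeric before labeling, so proceed normally.
2. React two portions with 2 mM maleimide-PEG, which tags both thiols and persulfides.
3. Give one portion excess DTT, because it releases PEG attached through a sulfur-sulfur bond while leaving ordinary thiol adducts intact.
4. Compare both, unboiled, on a non-reducing gel to preserve those bonds.
5. Record a DTT-reversible shift as supporting a persulfide or longer chain, since a lone cysteine cannot form an internal bridge.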